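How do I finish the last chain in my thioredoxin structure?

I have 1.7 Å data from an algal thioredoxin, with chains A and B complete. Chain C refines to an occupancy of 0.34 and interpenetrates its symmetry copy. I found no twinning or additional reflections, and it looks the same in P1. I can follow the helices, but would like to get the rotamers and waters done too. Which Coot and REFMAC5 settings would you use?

Changing the contour won't help, because you are seeing both copies at once. Move temporarily to a cell three times longer, where C, its mate and an empty site take turns.

Pick the axis that permits this under your space group's operators. If it is a, use REINDEX with (3h, k, l). Add copies of A and B one and two old cells along, place C once where it doesn't collide, and set all occupancies to 1.

Now comes the part that makes it work: complete the free-R flags for all reflections, including those never measured, keeping your current assignments. REFMAC5 will fill the gaps with calculated structure factors, and C will appear alone.

Build at about 1.5σ, regenerating the A and B duplicates each round and using NCS restraints. Two-thirds of the map terms are pure model, so trust geometry and contacts over appearance.

Deposit in the original cell, with duplicates removed and C and its waters at 0.33, after one refinement against your original data. Check R-free and difference density then, as the evidence for this technique is thin and limited to high resolution and one-third occupancy.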